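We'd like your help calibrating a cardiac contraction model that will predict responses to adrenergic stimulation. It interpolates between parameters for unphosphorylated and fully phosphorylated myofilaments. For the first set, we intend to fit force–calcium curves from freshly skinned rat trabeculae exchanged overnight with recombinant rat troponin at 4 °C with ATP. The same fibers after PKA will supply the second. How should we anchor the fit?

Secure the zero endpoint first. These fibers will retain about half their troponin I phosphate, and calling that zero would bias your adrenergic predictions.

Check Phos-tag blots after exchange and mock handling. If phosphate remains, give exchanged fibers an hour of lambda phosphatase at room temperature (3,000 units/mL in EGTA-free rigor buffer containing 1 mM MnCl₂), wash into relaxing solution and record immediately. Confirm by blotting companion fibers after recording. Fit the zero endpoint to those curves, representing myosin-binding protein C as dephosphorylated too, and pair each with its own PKA curve.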